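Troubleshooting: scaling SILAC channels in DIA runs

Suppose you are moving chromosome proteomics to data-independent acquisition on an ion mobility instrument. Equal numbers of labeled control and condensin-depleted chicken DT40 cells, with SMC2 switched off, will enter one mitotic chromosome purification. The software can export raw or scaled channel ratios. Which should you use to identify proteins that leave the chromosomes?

Recovered SMC2-depleted chromosomes keep their histone content per DNA, so core histones reveal whether your channels contain comparable chromatin. Export raw ratios first. Pooling these cells before purification creates an apparent histone deficit of nearly half, and scaling to H4 alone leaves the results uninterpretable. Evidence is sparse and the cause unresolved, so check your own export.

Balanced histones mean you can keep the design. If they move as a block, prepare each channel's chromosomes separately, mix equal quantities of DNA, verify histone balance, and only then divide every depleted/control ratio by the H4 ratio.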